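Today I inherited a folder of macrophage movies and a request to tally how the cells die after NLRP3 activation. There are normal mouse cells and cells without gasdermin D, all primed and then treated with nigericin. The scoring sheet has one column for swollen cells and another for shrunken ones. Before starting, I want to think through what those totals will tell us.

These pictures arise from two things acting on one cell: its death program and an ionophore. Nigericin can leave GSDMD-deficient cells bloated despite active apoptotic caspases, probably through water influx, so my tally could miss apoptosis.

I'll request new movies using 5 mM ATP, with NLRP3-blocked controls for unrelated blebbing. A caspase-3/7 probe also marks pyroptosis, so I'll time it against propidium iodide entry. Shrinking, fragmenting cells with the probe clearly first are apoptotic, while swelling with coincident signals means lysis. Experience elsewhere is inconsistent, so I'll keep nigericin wells for comparison.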